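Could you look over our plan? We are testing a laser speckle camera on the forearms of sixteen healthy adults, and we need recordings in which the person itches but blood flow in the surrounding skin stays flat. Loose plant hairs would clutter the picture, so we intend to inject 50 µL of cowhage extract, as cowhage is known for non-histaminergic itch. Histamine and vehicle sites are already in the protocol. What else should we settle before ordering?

Replace the extract with β-alanine at 8.9 mg/mL and, at another site, BAM8-22 at 0.04 mg/mL. Cowhage is nearly flare-free only on spicules. Injected, it produces an axon-reflex flare roughly ten times larger, probably by reaching deeper mechano-insensitive C-fibres, and any perfusion camera will record that. The two substitutes largely spare those fibres. BAM8-22 may release some mast-cell histamine and redden the spot, but remains suitable at this low dose.

Prepare both in sterile synthetic interstitial fluid at pH 7.4. Inject 50 µL intracutaneously at separate volar sites, at least 10 minutes apart. Image at baseline, 1.5 and 3.5 minutes, and collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes.

Multiply the number of pixels exceeding baseline noise by the pixel area, keeping the larger result. Start with about 1 cm² as your flare threshold, and check it against vehicle and histamine on your camera. The evidence is limited, so pilot both agents and review any recording with spreading flare or peak itch below 1.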